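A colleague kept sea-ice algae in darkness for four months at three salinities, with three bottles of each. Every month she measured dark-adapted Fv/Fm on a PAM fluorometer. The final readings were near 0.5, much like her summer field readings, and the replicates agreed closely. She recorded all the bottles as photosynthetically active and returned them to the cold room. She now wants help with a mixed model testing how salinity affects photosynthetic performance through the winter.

Run a rapid light curve on every bottle before fitting the model, because the curves decide which time points belong in it. The proposed comparison assumes that the algae were still photosynthesising. Fv/Fm describes only the potential efficiency of whatever photosystem II still fluoresces, and after long incubation it can stay near 0.5 with no measurable electron transport. Replicate bottles can all share that condition, so their agreement does not help.

The work should be revised as follows.

1. Dark-adapt each sample for the same period, at least five minutes, and record Fv/Fm = (Fm − Fo)/Fm.
2. Expose that sample to increasing light, for example in nine 20-second steps, over a range that saturates fresh sea-ice algae.
3. At each irradiance E, use the fluorescence F and the pulse-induced maximum Fm′ to calculate Y = (Fm′ − F)/Fm′. Relative electron transport is rETR = 0.5 × Y × E, assuming the photosystems share light equally.
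4. Where there is a response, fit rETR = E/(aE² + bE + c) and calculate rETRmax = 1/(b + 2√(ac)). Where there is none, check the instrument with a filtered blank and active algae, then record transport as undetectable.
5. Count pigmented and unpigmented cells, noting collapse and chytrid fungi. These counts are supporting evidence, since pigmented cells can also lack transport.

Salinities should be compared only at dates with measurable transport. Today's curves cannot supply the missing earlier ones, so for those months she can say only that variable fluorescence persisted. A repeat experiment should include curves at the outset and at every sampling, initially weekly, so that rETRmax can be compared with its starting value.

Bottles without transport are not necessarily dead. To look for dormancy, she should restore favourable conditions and repeat the curves for at least a week.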